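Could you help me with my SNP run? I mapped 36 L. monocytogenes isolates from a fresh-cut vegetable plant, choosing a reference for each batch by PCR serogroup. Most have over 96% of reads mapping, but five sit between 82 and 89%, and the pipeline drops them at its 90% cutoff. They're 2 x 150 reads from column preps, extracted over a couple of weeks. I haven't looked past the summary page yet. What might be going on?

My best bet is that those five are mapped to a reference that's too distant. PCR serogroup is only a rough guide to ancestry, so a miscalled gel, a swapped label or a lineage III isolate typing as IVb or IIb can leave you with the wrong lineage. Some lineage III strains carry the IIb marker, ORF2819, so repeating the PCR won't expose them.

The quickest check is to assemble the five with Shovill or SPAdes, run MLST, and compare them with your references using Mash or FastANI. A clean assembly of about 3 Mb with only 95% identity or less to its reference points to a mismatch. If the sequence type is novel and outside known clonal complexes, assign its lineage from a core-genome tree with references from all four lineages, even if the serogroup disagrees. Remap to a genome from the same clonal complex, or to your best assembly from that group if none is available.

Next likeliest is foreign DNA from a mixed culture or the extraction. Run Kraken2 on the reads and see whether the five share an extraction day. An oversized assembly, many low-coverage contigs or mixed base calls would support this, and L. innocua is an easy passenger to miss. Restreak twice from single colonies, extract again with a blank, and resequence. You can often filter out an unrelated genus, but a second Listeria can't be removed reliably.

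Third, they may carry plasmids or prophages absent from the reference. These usually cost only a few percent of reads, but a multicopy plasmid or induced phage can take more. Pull the unmapped reads with samtools, assemble them and BLAST the largest and deepest contigs. If they're Listeria mobile elements and the reference is well covered, keep the isolates and document the exception.

Finally, check FastQC for adapter read-through or poor read ends, especially if the pipeline doesn't trim. If you find either, run fastp and remap.

Leave the 90% cutoff in place until you know the cause. For the final distances, I'd analyze all 36 by clonal complex anyway, since close references give more trustworthy SNP counts.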